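A cell placed on the wrong branch of a lineage tree must stay there if the tree's shape is locked. That may be why fitting only the dates can squeeze divisions towards the beginning and make a culture seem to grow much too fast.

Remembered dot positions, meanwhile, gravitate towards certain areas of an image. A model allowed just four attracting points reports four, misplacing them if necessary to cover a richer pattern. In each case, a structure chosen beforehand bends the remaining estimates.

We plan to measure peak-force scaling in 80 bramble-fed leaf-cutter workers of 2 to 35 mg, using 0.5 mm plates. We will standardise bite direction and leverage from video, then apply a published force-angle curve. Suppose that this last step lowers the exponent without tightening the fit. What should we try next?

This plan also decides a structure in advance.

| Case | Imposed | Distorted |
|---|---|---|
| Lineages | Tree shape | Growth rate |
| Memory | Number of points | Their positions |
| Ants | One optimal angle | Exponent |

The lower exponent may reflect undeserved compensation for the small ants' wide gapes.

Limited evidence suggests that optimal angle decreases with size, so large workers can bite at narrower angles and still be further from their best. Reanalysis alone won't settle this, because a single spacing ties angle to mass. Add several spacings per size class, with eight or more ants in each class. Fit each optimum using that class's anatomy, correct with the resulting curves, and refit. Check that scatter falls and that residuals are unrelated to angle.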